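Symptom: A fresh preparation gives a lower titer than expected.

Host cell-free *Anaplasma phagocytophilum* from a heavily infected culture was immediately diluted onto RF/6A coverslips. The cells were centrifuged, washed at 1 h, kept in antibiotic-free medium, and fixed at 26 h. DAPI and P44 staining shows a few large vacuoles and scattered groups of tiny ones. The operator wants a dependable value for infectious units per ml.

Likely cause: The vacuoles began emptying at about 18 h. Many primary vacuoles are now missing, and the tiny ones are secondary infections. Expect counts around fourfold too low, although multiplying by four will not recover a reliable titer.

Remedy: Repeat with a fresh preparation, and bring every titration well to 105 µM chloramphenicol (34 µg/ml) at 16 h. Exocytosis depends on new bacterial protein, so this keeps the first generation of vacuoles in place. Leave the source culture untreated. Keep the drug on until 24 h, then fix for 10 min in ice-cold methanol.

Average four 40× fields from wells with under 50 double-positive vacuoles per field. The titer is that mean × (well area ÷ field area) × fold dilution ÷ ml inoculated.

Verification: Counts should halve at each twofold step. In parallel paraformaldehyde-fixed wells stained for vimentin, vacuoles should be full, perinuclear and negative for the late marker APH_0032. Empty, marker-positive vacuoles at the cell surface suggest a late or failed block. These times rest on a single strain. For others, test hourly supernatants on fresh cells and treat two hours before infectivity appears.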